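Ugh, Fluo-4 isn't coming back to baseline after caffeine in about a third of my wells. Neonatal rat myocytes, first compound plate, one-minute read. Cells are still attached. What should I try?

One minute may simply be too short, especially with caffeine still in the well. Check the affected wells against your plate map first.

1. If vehicle wells are affected and traces are still falling, read for three minutes at 37°C.

2. If it follows particular compounds, suspect slowed calcium extrusion or toxicity. Retest at lower concentrations and look for raised starting fluorescence.

3. If traces step to a flat plateau, try a buffer-only addition. If that also steps, dispense more slowly from higher up.

4. If vehicle wells remain slow, reduce Fluo-4 to 1 to 2 µM for 20 to 30 minutes, then allow 20 minutes for de-esterification.

Failing that, wash out the caffeine and check recovery. Your peaks are probably usable where baselines were normal and stable, but skip the integrals.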